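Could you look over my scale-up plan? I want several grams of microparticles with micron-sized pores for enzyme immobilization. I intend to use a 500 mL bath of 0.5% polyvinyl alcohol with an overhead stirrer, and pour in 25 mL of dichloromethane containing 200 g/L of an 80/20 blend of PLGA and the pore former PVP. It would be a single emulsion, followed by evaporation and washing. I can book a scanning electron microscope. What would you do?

Pore size in homogenized 30 mL emulsions of this blend peaks over a narrow range of oil-to-water ratios. Pores are submicron at 1% v/v, micron-scale at 2–2.5%, and small or absent from 3%. You are proposing 5%. The range may sit elsewhere in a large stirred vessel, but if it carries over, you would spend five grams of polymer on nearly dense particles.

Start at 10 mL, which is 2%, and bracket it with 5, 12.5 and 15 mL. Use one polymer stock, one stirring speed and matching 500 mL baths, because small beakers would not answer the question for your equipment.

Evaporate overnight, freeze-dry and wash out the PVP. Measure pores in the electron microscope, including some fractured particles in case the surface has sealed over.

If 10 or 12.5 mL gives the largest pores, repeat that batch and fix the volume. If 5 or 15 mL does, continue in that direction. If all four match, keep 10 mL and try more PVP. Then collect your grams by pooling runs at the chosen ratio.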